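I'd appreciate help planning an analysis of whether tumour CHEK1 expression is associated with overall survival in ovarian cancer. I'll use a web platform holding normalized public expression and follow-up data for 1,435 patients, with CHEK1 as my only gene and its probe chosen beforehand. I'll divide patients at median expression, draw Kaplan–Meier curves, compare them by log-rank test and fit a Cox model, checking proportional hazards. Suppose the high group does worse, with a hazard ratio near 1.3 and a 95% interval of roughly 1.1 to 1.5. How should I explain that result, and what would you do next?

Let's start with what we would see if CHEK1 had no relationship to survival. A median split would give two groups with overlapping curves and a hazard ratio near one. Could an arbitrary threshold manufacture a difference? It could if we tried many and kept the best, but we have fixed one gene, one probe and one cut in advance, so the false-positive rate stays at its nominal level. Splitting a continuous measurement mainly discards information. Our estimate sits roughly three standard errors from no effect, and nearby cuts would retain mostly the same patients, so a peculiarity of the median is unlikely to explain it.

Now let's ask what the probe responds to. It measures CHEK1 RNA in a piece of tissue, which reflects how many cells are cycling and how much of the piece is tumour. High expression could therefore mark aggressive histology or grade. That could account for a hazard ratio of this size, but the association would still be real. Pooling is a separate matter, because a cohort with both higher readings and poorer survival could contribute to the signal. Normalization should reduce that, and we can check by stratifying by dataset.

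We can report that patients with above-median CHEK1 had about a 30% higher death rate during follow-up, with roughly 10% to 50% compatible with the data, provided proportional hazards holds. This is a modest, unadjusted association, and it does not mean 30% shorter survival or show that inhibiting CHK1 would help. Next, we would fit expression continuously in a Cox model stratified by dataset, adjusting for age, stage, grade, histology and residual disease where available. We would then ask whether it adds anything to a proliferation score and test it in a cohort not already in the platform.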